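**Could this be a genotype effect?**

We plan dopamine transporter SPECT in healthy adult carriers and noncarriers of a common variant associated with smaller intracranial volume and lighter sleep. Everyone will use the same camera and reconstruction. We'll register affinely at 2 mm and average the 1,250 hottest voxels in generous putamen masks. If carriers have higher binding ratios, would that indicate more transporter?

**Best answer.** People will ask about scanner differences, but your single camera and reconstruction dispose of that. I'd look at what else separates the groups, because any property that shifts a readout can impersonate the one you want. In ion-conductance microscopy, a probe hovers lower over strongly charged surfaces, so a difference in charge reads as thickness.

For you, skull size could read as transporter density. Carriers' striata will be larger after registration, so your count will select a hotter fraction, and you could credit the variant with an effect it lacks.

Striatal volume follows intracranial volume^0.4, whereas affine registration rescales it in step with the whole head. Get DET, the determinant of each native-to-template matrix, inverting any stored the other way round. Then use round(1250 × DET^0.6) voxels. That removes much of the inflation, and a real effect should also persist between carriers and noncarriers of similar DET.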